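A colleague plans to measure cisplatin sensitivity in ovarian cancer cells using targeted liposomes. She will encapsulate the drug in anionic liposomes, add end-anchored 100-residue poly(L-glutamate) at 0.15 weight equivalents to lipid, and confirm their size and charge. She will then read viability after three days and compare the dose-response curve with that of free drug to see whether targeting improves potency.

A loading of 0.15 weight equivalents is about the maximum for this graft, and at that density liposomes associate around ten times less than bare ones in an ovarian cancer line. Her charge measurement would miss the loss, since both have similar charge. She could mistake poor delivery for a useless polymer, although layering it over poly(L-arginine) lifts association in that line to around ten times bare. Nor can she judge by anchoring alone, as lipid-anchored hyaluronan boosts uptake in CD44-rich liver cancer cells.

She should first make drug-free fluorescent liposomes in three forms: bare, grafted, and coated with poly(L-arginine) followed by her polymer. Her cells should receive each at 1 µg/mL lipid for 4 hours. After washing, she should read fluorescence, subtract background from untreated cells and particle-only wells, and normalise for brightness.

Greater association need not bring greater killing, because layered particles tend to sit on the surface while bare ones enter rapidly. Both therefore belong in the viability assay.

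Nothing in her question requires a graft. I recommend proceeding with layered liposomes, bare liposomes and free cisplatin, and dropping the graft if it falls well below bare.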